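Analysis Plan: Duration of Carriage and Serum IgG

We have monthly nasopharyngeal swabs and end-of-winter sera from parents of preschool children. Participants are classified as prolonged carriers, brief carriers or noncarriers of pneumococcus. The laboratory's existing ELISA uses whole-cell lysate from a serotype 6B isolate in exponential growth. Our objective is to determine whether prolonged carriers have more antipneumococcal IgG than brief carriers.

Every serum will be assayed against biofilm lysate as well as the existing broth lysate. Colonizing pneumococci live in biofilms and express different proteins, so broth lysate alone could make unequal responses look equal.

We will verify biofilm formation with crystal violet and add a strong former if our isolate performs poorly. Biofilms will grow undisturbed in polystyrene dishes for 24 hours at 37°C in 5% CO₂. Washed adherent cells and mid-log cells will undergo identical lysis. After BCA measurement, each lysate will be coated at 2 µg/mL with low, matched detergent. Sera will be titrated around 1:1,000, with negative controls on both coatings.

We will compare groups on each coating and report each participant's ratio, calculated as (biofilm signal − background) / (broth signal − background). Ratios with denominators near zero will be flagged as unstable. Carriage density will be examined as an alternative explanation, and an unencapsulated derivative will gauge capsule's contribution.

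Because human evidence is sparse, we will assume no correction factor. Reporting no detectable difference will require agreement from both coatings.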